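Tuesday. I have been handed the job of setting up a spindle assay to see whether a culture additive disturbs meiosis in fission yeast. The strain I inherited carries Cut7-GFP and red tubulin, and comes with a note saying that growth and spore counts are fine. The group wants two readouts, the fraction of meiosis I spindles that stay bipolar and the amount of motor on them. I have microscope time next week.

The natural first move is to film this strain with and without additive. But both groups would carry the tag, and I should expect it to weaken Cut7 in meiosis I. Some spindles may collapse anyway, and an additive effect might depend on that weakness. The spore counts cannot settle this, because troubled spindles often complete division.

So I need untagged Cut7 with the same red tubulin first. I'll film both strains during mitosis in rich medium, mitosis on the mating pad and meiosis I, which separates medium from division. Stacks every minute for four hours should take me through breakdown. I'll score collapse and monopolar spindles directly, then compare length, duration and velocity within assembly, metaphase and anaphase.

Twenty clean zygotes would still allow a defect rate of about 15%, so I'll aim for a hundred.

I'll measure GFP per tubulin only in a phase that matches, if there is one, and take the bipolarity readout from untagged cells. Evidence on such tags is limited, so my own comparison has to decide.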